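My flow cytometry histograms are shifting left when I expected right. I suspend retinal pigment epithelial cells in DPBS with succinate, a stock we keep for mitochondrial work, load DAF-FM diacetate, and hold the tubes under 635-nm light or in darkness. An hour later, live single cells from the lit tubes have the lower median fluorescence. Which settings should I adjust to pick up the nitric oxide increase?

The usual first move is to adjust gates or detector gain, but your shift may come from the succinate. With that fuel, red light can lower the signal by roughly a fifth. Pyruvate favors a modest rise, and substrate-free buffer tends to give neither. Keep your settings and light dose fixed, and split one suspension into DPBS with 8 mM sodium pyruvate, with succinate, and with nothing added. Compare each against its own dark tube. Evidence beyond one cell line is lacking, so let these pairs confirm the pattern, and use pyruvate by default.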